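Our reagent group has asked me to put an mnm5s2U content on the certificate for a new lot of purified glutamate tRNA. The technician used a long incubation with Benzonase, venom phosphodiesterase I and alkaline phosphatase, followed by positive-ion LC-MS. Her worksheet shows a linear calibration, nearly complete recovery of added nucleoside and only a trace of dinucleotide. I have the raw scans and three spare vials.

Before signing, I need to look at m/z 458.1. This enzyme mixture can release some mnm5s2U as an unidentified compound 154 Da heavier, apparently while breaking down the dinucleotide. Every check on the worksheet could pass with that material uncounted, since added nucleoside skips the cleavage where it is diverted.

I'll pull a ±0.2 trace over the whole gradient, alongside 304.096 for the nucleoside and 610.121 for the dinucleotide. Any hit gets a narrower window and needs matching isotopes, fragments of the modified base and a clean enzyme-only blank. The content is then the sum of the three areas, each divided by its own response factor. Assuming equal responses would be only semiquantitative, which is too weak for a certificate.

Little is known about how much forms, so the spare vials go toward testing whether the total survives changes in enzyme dose and time. If both extra forms are negligible, her number stands. If they are sizable and uncalibrated, I'll write "at least" before it until we validate another digestion.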